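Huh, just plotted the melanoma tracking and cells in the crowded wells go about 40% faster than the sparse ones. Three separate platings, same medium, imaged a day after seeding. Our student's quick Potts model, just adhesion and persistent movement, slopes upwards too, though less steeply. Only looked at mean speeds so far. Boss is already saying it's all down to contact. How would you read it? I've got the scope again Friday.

I'd read it as a probably real density effect, provided each plating shows it, but contact is only one explanation. Crowded wells also condition their medium faster, and melanoma cells can respond to secreted factors and to gradients they create by breaking down LPA.

Don't count the Potts result as support yet. Its slope depends on the parameters, and centroid jostling alone can raise mean speed. Persistent Potts cells can also fragment and slip through their neighbours, inflating speed in crowds. Have the student check dense runs for split cells, then repeat the density series with a connectivity constraint, confirming that lone cells still move normally. If the rise disappears along with the fragments, treat it as a model artefact.

Before Friday, check a few dense tracks by eye for identity swaps, then compare touching and free cells within each well. Cells that speed up on contact and slow after separating support your boss, whereas faster free cells in crowded wells suggest medium or matrix. Also compare persistence and mean squared displacement to see whether they actually travel further. Have the student run the same analysis at your frame interval.

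On Friday, I'd make a medium swap the main experiment, with about three wells per condition and your usual sparse and dense controls:

- Give sparse cells 24-hour medium from dense cultures, spun, filtered and mixed 1:1 with fresh. A speed increase shows that the medium can carry the effect without extra contact.
- Give other sparse wells identically treated medium from sparse cultures, to control for ageing and feeding.
- Give dense cells fresh medium just before imaging. A drop followed by gradual recovery suggests an accumulating factor.

Seed the donors on Wednesday and refeed them on Thursday, when you seed the imaging plate. Keep volumes equal, mix up the well positions and image every 5 to 10 minutes for 8 to 12 hours, comparing speeds at your original interval.

If the swap does nothing, contact becomes likelier, though short-lived signals and deposited matrix remain possible. I'd then use a removable insert to seed a dense patch and sparse cells in one well, so that they share medium, and test sparse cells on matrix left by a dense culture.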